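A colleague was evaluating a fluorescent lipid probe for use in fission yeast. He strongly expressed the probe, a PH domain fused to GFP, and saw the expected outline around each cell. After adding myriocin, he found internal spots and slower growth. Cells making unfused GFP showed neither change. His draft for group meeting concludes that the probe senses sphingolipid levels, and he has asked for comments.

Comparing a probe with unfused GFP is routine, but it cannot distinguish lipid sensing from the consequences of being sent to a membrane. In budding yeast, sphingolipid disruption leaves soluble GFP alone while moving inert, membrane-anchored GFP into puncta, often in most cells, and sometimes making it toxic. That could explain both observations here. Whether fission yeast behaves likewise needs checking, and one added strain would do it.

He should express GFP with a C-terminal plasma membrane lipid anchor from the probe's vector and promoter. It must reach the cell surface, roughly match the probe's abundance and leave untreated cells healthy. He should then treat it alongside the probe, unfused GFP and a nonbinding probe mutant, at a dose the unfused GFP strain tolerates. Spots and growth need separate scores, with each strain's treated growth divided by its untreated growth.

If anchored GFP follows the probe, the finding is general mishandling of membrane-targeted proteins. Only a response beyond that could support sensing. Meanwhile, the draft should say that any abundant protein at this membrane might behave similarly.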